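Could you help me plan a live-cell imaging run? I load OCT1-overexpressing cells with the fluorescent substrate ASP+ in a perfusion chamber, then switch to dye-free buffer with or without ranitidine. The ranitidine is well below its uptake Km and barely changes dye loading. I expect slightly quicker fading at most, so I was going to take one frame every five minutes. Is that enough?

Your fading trace reflects dye leaving while ranitidine enters and potentially hinders export from within. A second substrate can roughly double retention within two minutes, even below Km and without inhibiting uptake, so allow for slower fading.

Image every ten seconds, starting before the switch. Normalise each trace to time zero, then divide treated by buffer values. Include empty-vector and bleaching controls, and confirm dye content in extracts. The twofold figure comes from one different pair and its mechanism is unproven, so let these measurements decide your direction and size.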